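How often is a negative really nothing? I've been reading about bacterial CRISPR interference, where guides against the template strand get written off as duds. They still lower expression slightly, and for ribosomal genes that can be enough to help cells tolerate stress.

Then there is the mouse retina, where a customary drug mixture is supposed to silence rod and cone pathways. Signalling of darkness can persist, probably through one incompletely blocked receptor type, so another antagonist is needed. Both cases mistake weakened for abolished.

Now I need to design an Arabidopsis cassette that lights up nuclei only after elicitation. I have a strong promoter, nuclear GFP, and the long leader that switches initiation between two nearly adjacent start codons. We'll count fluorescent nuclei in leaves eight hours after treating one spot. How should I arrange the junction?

Simply frameshifting the first start would give me my own dud guide or drug mixture, assumed silent without proof. Ribosomes would probably still reach the second start at rest, and glowing nuclei would exaggerate the responding area. As in the retina, the block needs reinforcing, though how is particular to this leader.

I'll retain the whole leader, begin GFP at the second start, and combine the frameshift with an adenine-rich Kozak context at the first and about 15 spacer nucleotides between them. The limited evidence says that neither addition is sufficient alone, and that induction tolerates both, even without native downstream sequence. I'll confirm that the interval isn't a multiple of three, and check mock leaves by immunoblot as well as microscopy.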